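## Lipids that keep a protein active can mask inhibition

When you test a hydrophobic inhibitor on a reconstituted membrane protein, it is natural to keep the lipids that already give stable, active protein and expect a tenfold excess to inhibit at least partly. But the lipids change the dose you need. The inhibitor G907 reduces the ATPase activity of the transporter MsbA at a 10-fold molar excess over protein in native-like POPE/POPG (4:1). In DMPC/DMPA (9:1), substantial inhibition takes a 300-fold excess. That is about 30 times more compound, although the two doses do not necessarily give equal inhibition.

G907 binds a pocket that is accessible from the membrane. Judging by NMR of protein-free bilayers, it penetrates DMPC/DMPA less well than POPE/POPG. This could explain the higher dose, though these lipids could also make the pocket less accessible or weaken binding.

The dose gap holds for G907 and MsbA in these two mixtures, with ATPase activity as the readout. Whether it carries over to other inhibitors, proteins or lipids isn't established, so test for it in your own system.

## Titrate in two lipid mixtures before fixing the dose

An activity titration gives you the working dose whichever explanation is right. Reconstitute your protein in both your usual lipids and a native-like mixture. Assay each with solvent alone and with a 10-, 100- and 300-fold molar excess of inhibitor, matching the lipid-to-protein ratio, temperature and preincubation time.

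For MsbA with G907, use POPE/POPG and set the dose by ATPase titration in those lipids. For NMR samples at a 75:1 molar lipid-to-protein ratio, start with a tenfold excess for one hour at room temperature. MsbA's lysine NMR fingerprint looks similar in both mixtures, but a nitrogen shift in coupling helix 1 differs slightly, so record your inhibitor-free reference in the same lipids.

If you need to stay in DMPC/DMPA, extend the titration to a 300-fold excess, which substantially reduces ATPase activity. Whether that much compound aggregates or disrupts the bilayer isn't established, so check for both.

Let the paired titration decide. If neither mixture shows inhibition, check the compound and the assay. If both respond at a low dose, keep your usual lipids. If the native-like mixture responds at a much lower dose, switch to it for your inhibitor work.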